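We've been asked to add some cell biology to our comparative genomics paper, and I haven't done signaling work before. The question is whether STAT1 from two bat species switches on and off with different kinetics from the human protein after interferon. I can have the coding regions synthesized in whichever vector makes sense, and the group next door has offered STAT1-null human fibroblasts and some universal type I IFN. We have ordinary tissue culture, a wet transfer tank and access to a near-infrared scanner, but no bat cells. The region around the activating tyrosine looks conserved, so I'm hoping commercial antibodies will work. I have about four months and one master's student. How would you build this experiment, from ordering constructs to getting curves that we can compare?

I'd make stable lines expressing each STAT1 at near-normal levels, because transient overexpression can cause phosphorylation without IFN and distort kinetics.

- In month one, order human and both bat STAT1α sequences with identical small C-terminal tags in a doxycycline-inducible lentiviral vector. Confirm that the fibroblasts respond by blotting for phospho-STAT2. Use piggyBac if you lack lentiviral approval.
- In month two, transduce at an MOI around 0.3, including empty vector, and select pools. Adjust doxycycline to match tag signals, benchmarking human STAT1 against normal fibroblasts. Check that pY701 appears only after IFN, which also tests antibody cross-reactivity.
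- In month three, give 1,000 U/ml IFN and sample at 0, 5, 15, 30, 60, 120 and 240 minutes. To measure switching off, add 1 µM ruxolitinib at 30 minutes and sample 0, 15, 30, 60 and 120 minutes later. Lyse directly in hot SDS buffer.
- In month four, finish three or four independent repeats and compare time to peak and decay half-life.

Scan rabbit anti-pY701 and mouse anti-tag together in separate channels, within their linear ranges. Divide phospho by tag, then scale each curve to its own peak, since antibody affinity may differ between species. In the paper, describe these as the kinetics of bat STAT1 in human cells, whose kinases and phosphatases also shape the curves.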